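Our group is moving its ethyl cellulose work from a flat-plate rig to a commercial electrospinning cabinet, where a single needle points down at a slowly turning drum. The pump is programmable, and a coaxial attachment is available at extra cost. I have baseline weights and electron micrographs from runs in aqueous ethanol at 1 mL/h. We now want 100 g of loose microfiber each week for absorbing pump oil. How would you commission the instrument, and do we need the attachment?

Try the plain needle first, at feeds up to 150 mL/h, since no sheath liquid should be needed. Ordinary commissioning stops when the jet becomes erratic, around 10 mL/h. This material can settle down again at 100–150 mL/h, producing porous microfibers that lack beads and are more uniform than your baseline. Fresh solution probably arrives too quickly to dry at the tip, while ethanol escaping in flight may precipitate the polymer early enough to prevent wet deposits.

1. Prepare 20% ethyl cellulose of about 10 mPa·s grade in ethanol and water at 8:2 by weight. Fit a 22 G needle and set 15 kV, a 20 cm gap, roughly 25 °C, and 40% humidity.
2. Ground the drum and operate under fume hood extraction. A closed cabinet alone is inadequate for this much flammable vapor. Check the pump's force rating, since back pressure may stall it, especially above 150 mL/h.
3. Program 1, 10, 30, 60, 100, and 150 mL/h, and complete the whole sequence. Jetting may still stop and start at 30 and 60. At the highest feeds the cone should pull back out of sight, so judge by the steadiness of the jet.
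4. Collect on fresh, weighed foil for ten minutes per setting, then vacuum-dry and reweigh. Divide the dry fiber mass by the product of feed in mL/h, time in hours, and grams of polymer per mL of solution. This is your yield, which losses to the walls will reduce.
5. Examine widths and beads by electron microscopy. Cut some fibers frozen in liquid nitrogen to expose their pores.
6. Repeat the promising settings and save the fastest one that consistently jets steadily and leaves separate, bead-free fibers.

Your weekly amount may fit into one working day. However, this behavior is documented for only one formulation and apparatus, so let your own drum samples decide. Peel them off gently, because fast-spun mats are weak.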